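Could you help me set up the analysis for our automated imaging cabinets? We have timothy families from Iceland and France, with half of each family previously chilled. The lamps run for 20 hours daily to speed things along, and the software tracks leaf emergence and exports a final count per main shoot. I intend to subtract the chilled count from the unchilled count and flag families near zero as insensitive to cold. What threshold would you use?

Timothy's final leaf count often barely moves even when chilling strongly promotes flowering, whether a camera or a person counts. No threshold can establish insensitivity.

Your lighting matters too, since 20 h can replace cold in northern material. Rerun both treatments at 16 h and 15–20 °C, keeping 20 h as an extra comparison. Image for about 100 days, extracting heading dates and the fraction that never head. Check by hand whether tillers are vegetative, merely elongating or generative. Flag only families heading equally fast and fully without chilling, and attach the photoperiod to that flag.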